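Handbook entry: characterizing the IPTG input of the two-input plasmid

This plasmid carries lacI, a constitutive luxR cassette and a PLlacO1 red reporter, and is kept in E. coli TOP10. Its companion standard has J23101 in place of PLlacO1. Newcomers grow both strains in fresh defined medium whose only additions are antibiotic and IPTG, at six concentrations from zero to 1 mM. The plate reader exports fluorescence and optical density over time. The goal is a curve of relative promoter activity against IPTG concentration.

1. Keep the companion standard as your reference. J23101 can be repressed when LuxR and its inducer AHL are present together, which would inflate ratios to it. This medium contains no AHL, and these cells have no synthase to make it, so ordinary matched normalization is appropriate.

2. Leave the luxR cassette in both strains. Expressing it can draw resources away from the reporter, and matching the plasmids keeps that burden comparable.

3. Subtract backgrounds from fluorescence F and optical density OD, because signal from the medium and cellular autofluorescence would bias the result.

4. Average S = (dF/dt)/OD over exponential growth for each well. This estimates reporter production per unit of biomass while the cells are in a steady state.

5. Divide S for PLlacO1 by S for J23101 at the same IPTG concentration. This gives Relative Promoter Units from cultures that shared the same conditions.

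6. Plot the replicate means against IPTG concentration. Record that the reference carried LuxR and received no AHL, so that others can reproduce the measurement.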